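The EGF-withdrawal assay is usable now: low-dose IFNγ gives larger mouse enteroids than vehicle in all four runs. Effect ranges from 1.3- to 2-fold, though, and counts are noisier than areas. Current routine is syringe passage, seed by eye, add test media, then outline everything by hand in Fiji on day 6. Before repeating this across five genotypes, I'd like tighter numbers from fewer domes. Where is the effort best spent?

Spend the effort on the starting material and when you dose it. Syringe passage and seeding by eye vary both fragment size and density, which affect survival and growth, especially without EGF.

1. Standardise the fragments. Harvest at a fixed culture age, use the same needle gauge and stroke count, and pass through a 70 µm strainer. Count an aliquot and seed about 100 fragments per 20 to 25 µL dome, remixing every few domes. Wash well to limit EGF carryover.

2. Let them recover in cytokine-free medium for a fixed interval of at least 90 minutes. Even low-dose IFNγ can reduce establishment of freshly broken fragments, which may add to your count noise. Consider stopping treatment after about four days, since five can deplete stem cells.

3. Give each dome its own baseline. Image the whole dome on days 1 and 6, so that you can express counts as the fraction surviving and check that genotypes started at similar sizes. Keep area as the primary readout, with survival alongside, since losing small organoids also raises the average.

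4. Automate the outlining. Take short brightfield z-stacks at fixed settings, project them, and segment with ilastik or Cellpose. Your hand outlines give you a ready validation set. This mainly saves time, so stop tuning once agreement is good.

5. Put replication into mice. Start with three domes per condition and three or four mice per genotype, with wild type in every run and one lot of matrix and IFNγ in single-use aliquots. Average log area within each dome, calculate the IFNγ minus vehicle difference for each mouse, and compare those differences between genotypes.

Before scaling up, look at your four runs. If replicate domes disagree, better seeding should help most. If they agree but the effect shifts between runs, concentrate on culture age, dosing time and reagents, because extra domes won't help. Then run the revised protocol twice on wild type, including a plus-EGF control, which will later help distinguish poor growers from nonresponders.

If it is still noisy, extend recovery to 24 hours in complete medium before washing and switching, and confirm that the effect persists. Single-cell seeding is more uniform still, but I'd keep it in reserve because the Wnt support it needs could change the response.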